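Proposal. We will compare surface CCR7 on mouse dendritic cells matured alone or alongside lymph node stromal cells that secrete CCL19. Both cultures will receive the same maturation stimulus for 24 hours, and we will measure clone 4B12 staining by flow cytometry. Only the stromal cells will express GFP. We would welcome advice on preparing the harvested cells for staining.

Review. The obvious concern is that stromal cells will contaminate the measurement, but their GFP lets you exclude them. What matters more is that one group will be bathed in a binding partner of the molecule being counted. A partner can get in the probe's way, and the shortfall is then read as lower abundance. Protein purifiers face something similar when a tagged protein slips past the column designed to hold it, possibly because the tag is hidden.

Your co-cultured cells are the ones likely to read low, and you might wrongly report that stroma suppresses CCR7 or hinders maturation.

On mouse T cells, bound CCL19 can block 4B12 without the receptor leaving the surface. Other groups' findings are mixed, and for dendritic cells I can only suspect it. Please load some cells from the stroma-free culture with CCL19 on ice, and see whether they dim. If they do, pilot 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl, followed by immediate neutralization and two washes. Choose the briefest treatment that restores staining while sparing viability and the signal on unloaded cells. Then stain stripped and mock-washed aliquots of every culture, and report both. Any remaining difference could reflect internalization, which stripping cannot reveal.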